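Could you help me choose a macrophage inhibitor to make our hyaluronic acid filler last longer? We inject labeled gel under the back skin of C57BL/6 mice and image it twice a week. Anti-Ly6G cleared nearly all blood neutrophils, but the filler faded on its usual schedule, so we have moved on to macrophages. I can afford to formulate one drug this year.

Implants keep recruiting neutrophils even when blood counts are very low, and a few may supply enough oxidant to degrade hyaluronic acid. Your result therefore leaves the drug target open.

Before formulating, compare filler half-life in gp91phox-deficient mice, which lack the phagocyte oxidative burst, with controls matched for sex and background. Also irradiate normal mice, transplant stem cells, and count implant neutrophils during any plateau and as fading starts. Persistence without the burst, plus breakdown when neutrophils return, would favor targeting oxidant production. Neither test excludes macrophages, since both affect them too.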